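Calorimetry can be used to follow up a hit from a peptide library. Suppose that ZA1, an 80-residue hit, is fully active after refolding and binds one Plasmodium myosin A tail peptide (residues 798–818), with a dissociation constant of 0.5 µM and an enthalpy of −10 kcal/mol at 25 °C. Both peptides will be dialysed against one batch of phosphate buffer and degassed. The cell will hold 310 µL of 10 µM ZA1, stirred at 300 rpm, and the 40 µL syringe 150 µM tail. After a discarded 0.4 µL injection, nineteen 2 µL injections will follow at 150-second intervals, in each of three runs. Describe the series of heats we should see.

The expected heats follow from the amounts present. The cell holds 3.1 nmol of ZA1, and each full injection delivers 0.30 nmol of tail, worth −3.0 µcal if all of it binds. The cell concentration is twenty times the dissociation constant, which is suitable for a well-defined sigmoid. Equivalence comes after about 21 µL, and the final molar ratio is close to two.

Matching buffers by dialysis is a practice developed for proteins, and it relies on the membrane retaining the sample. The tail is only about 2.4 kDa and would escape through ordinary protein tubing. A membrane with a cutoff of roughly 0.5 kDa and a concentration measurement after dialysis deal with this. Since 150 µM is the stated syringe concentration, this is a preparation detail and does not alter the prediction.

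Dilution of the tail could also produce heat, especially if it dissociated from aggregates or carried residual acid from synthesis. However, shared dialysis removes the acid and matches the buffer, and a short, charged peptide at about 0.4 mg/mL is unlikely to self-associate strongly. To rival binding, dilution would have to contribute several kcal/mol. A roughly constant background of a few tenths of a microcalorie or less is more likely, and a tail-into-buffer titration would measure it.

The series should therefore show exothermic peaks that diminish sigmoidally. After the small discarded injection, the first full injections should give roughly −2.8 µcal each, easing to about −2.5 µcal by the fifth or sixth. The steepest decline should come around injections nine to twelve, with roughly −1.3 µcal near equivalence. Heats should fall to about −0.3 µcal by the fifteenth or sixteenth and approach −0.1 µcal, plus background, by the last. All three runs should fit a single site with a stoichiometry near one, a dissociation constant near 0.5 µM and an enthalpy near −10 kcal/mol.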